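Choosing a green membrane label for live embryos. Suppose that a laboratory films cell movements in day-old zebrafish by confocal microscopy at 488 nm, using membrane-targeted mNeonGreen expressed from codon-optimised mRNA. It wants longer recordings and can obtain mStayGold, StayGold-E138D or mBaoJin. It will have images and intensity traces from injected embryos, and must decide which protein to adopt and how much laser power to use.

Measure brightness in the embryo before changing the power. Give each candidate and mNeonGreen the same targeting tag and codon optimisation, and co-inject each at the one-cell stage with membrane-targeted mScarlet3 mRNA, using 40 pg of each mRNA. Image at identical settings, subtract each channel's laser-off background, and divide mean green by mean red. Average within embryos, then compare constructs. The red signal corrects for injection volume, but not for how much green protein is made.

It is tempting to assume that a newer protein is brighter and needs less light. In this preparation, however, mStayGold only about equals mNeonGreen, E138D gives about half the signal, and mBaoJin is also dimmer. The reason is unknown. All three bleach more slowly at equal power, but lowering the laser loses signal with any of them. Compare bleaching at matched starting signal, because equal power flatters dim proteins.

Doubling the power makes E138D usable, although embryo health then needs watching. For long recordings, choose mStayGold and keep the mNeonGreen power.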